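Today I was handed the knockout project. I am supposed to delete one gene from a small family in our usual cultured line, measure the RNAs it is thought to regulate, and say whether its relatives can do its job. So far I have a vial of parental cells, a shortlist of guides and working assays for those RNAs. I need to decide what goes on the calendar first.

I should start by measuring the target and all its paralogs in this vial's cells, by RT-PCR and western blot, next to known expressers. Even wild-type HAP1 may be missing FASTKD2, though labs disagree, which is why I need my own evidence.

If my target is already off, editing takes nothing away, so I will choose different cells. If a relative is off, my clones will be down two members, and I cannot judge that relative's contribution without restoring it. Once I have clones, I will repeat the panel, because the surviving proteins can shift either way.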